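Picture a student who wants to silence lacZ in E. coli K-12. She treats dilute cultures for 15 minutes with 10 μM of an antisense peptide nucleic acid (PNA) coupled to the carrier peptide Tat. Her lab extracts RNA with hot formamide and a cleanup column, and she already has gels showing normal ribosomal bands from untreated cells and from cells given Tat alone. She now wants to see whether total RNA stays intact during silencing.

Has she validated her extraction? Not yet, because neither gel contains RNA from cells that met the intact conjugate. In Salmonella treated with Tat-PNA, hot formamide gives 23S and 16S bands with a pronounced shift in apparent size, even after column cleanup. Mild lysozyme lysis with the same columns gives normal bands. Free Tat will not warn you, and conjugates of other carriers, such as KFF or RXR, can look fine too. You have to check each conjugate you use.

So set up four cultures: untreated, targeting conjugate, scrambled conjugate and free peptide. About five million cells per extraction will do. Stop treatment with RNAprotect Bacteria, wait 10 minutes, and spin at about 21,000 × g for 20 minutes at 4°C.

Resuspend each pellet in TE, pH 8.0, with 0.5 mg/mL lysozyme. Give it 5 minutes at room temperature, vortexing briefly three times. Add 3.5 volumes of RLT buffer, then 1.5 times that mixture's volume of absolute ethanol, making 60%. Purify on miRNeasy columns. Be careful with substitutes, since TRIzol can under-recover long RNAs and standard RNeasy cleanup can under-recover short ones.

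Now load equal amounts, 60 to 100 ng, on a 6% polyacrylamide gel with 7 M urea, and stain with SYBR Gold. Treated and untreated ribosomal bands should line up. If they don't, or if you hope to keep using formamide, divide one treated culture between the two lysis methods and use identical columns. A shift that also appears with scrambled conjugate and disappears when you change lysis points to the extraction, so don't call it antisense damage. Nor does a smear below 100 nucleotides prove degradation. Conjugate treatment can produce one, and its identity is unknown.

Our knowledge here comes from dilute cultures of one Salmonella strain, and the mechanism is untested. Her own split culture will tell her how E. coli behaves.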